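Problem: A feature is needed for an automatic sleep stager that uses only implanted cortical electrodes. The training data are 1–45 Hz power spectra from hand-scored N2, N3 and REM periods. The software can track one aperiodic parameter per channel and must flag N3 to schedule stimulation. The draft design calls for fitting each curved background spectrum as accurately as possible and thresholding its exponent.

That threshold would probably confuse all three stages. Once the curve is modeled, their exponents nearly coincide, whatever ranking broadband or 30–45 Hz lines suggest. N3 looks steeper in broadband fits largely because its spectrum turns downward earlier.

Fix: Fit log10 P(f) = b − log10(k + f^χ) and track the knee frequency, k^(1/χ), treating low values as evidence of N3. Flag estimates outside 1–45 Hz. This pattern is provisional and may be weaker in single channels, so compare knee frequency with χ on held-out patients before scheduling any stimulation.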